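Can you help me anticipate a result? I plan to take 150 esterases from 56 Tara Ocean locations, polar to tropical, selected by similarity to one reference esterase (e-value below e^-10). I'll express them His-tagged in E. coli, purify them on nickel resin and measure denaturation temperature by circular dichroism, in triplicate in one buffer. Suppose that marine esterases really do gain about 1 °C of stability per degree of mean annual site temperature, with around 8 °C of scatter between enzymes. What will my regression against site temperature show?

The outcome depends on how the temperature range compares with the scatter. Polar to tropical sites span about 30 °C, with a standard deviation of roughly 8–10 °C if reasonably spread. A slope of 1 then contributes about as much variation as the 8 °C scatter between enzymes. For 150 independent enzymes, the slope's standard error would be about 8 divided by the product of 9 and the square root of 150, or roughly 0.07.

Selection against one reference could yield near-duplicates, or different families at warm and cold sites. However, an e-value of e^-10 is permissive and admits distant homologues, so a set of near-identical proteins is unlikely. Even reducing the effective sample to 56, one per location, would raise the standard error only to about 0.12. To cancel the trend, family sampling would have to introduce an opposing difference approaching 30 °C between the extremes, and nothing in the search favours that. Clustering sequences and allowing for site and family in the model will give appropriate uncertainty.

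Expression and purification could also lose the least stable enzymes, mostly from cold sites, which would flatten the slope. This would matter if many melted near the expression temperature, but most esterases, including those from cold water, unfold well above their habitat temperature. With cool expression, any flattening should be modest. The common tag and buffer should mostly contribute an offset and some scatter unrelated to origin.

The regression should therefore show a clear positive slope near 1 °C per °C, roughly 0.8–1.2, with R² around 0.5 and a very small p-value. If the sites are concentrated in warm water, R² may be nearer 0.3–0.4. Tropical enzymes should melt on average about 25–30 °C higher than polar ones, with considerable overlap between enzymes from sites of similar temperature.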